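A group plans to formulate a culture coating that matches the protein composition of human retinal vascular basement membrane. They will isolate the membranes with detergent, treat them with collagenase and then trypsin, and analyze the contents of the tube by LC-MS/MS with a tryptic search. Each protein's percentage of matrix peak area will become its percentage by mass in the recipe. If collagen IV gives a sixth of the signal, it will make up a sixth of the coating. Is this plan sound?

Write each protein's peak area as A = f × m, where m is its mass and f combines recovery, ionization and identification. Collagen IV's share is then S = A(IV) / ΣA, summed over matrix proteins. This equals its mass fraction only if its f matches the mass-weighted average.

Keeping the whole digest retains released collagen IV, and in these membranes S is roughly an eighth to a fifth. A sixth would therefore be ordinary, despite the collagenase.

However, a tryptic search misses most collagenase fragments of the helix. Intense NC1 peptides might compensate, or f might be low and m very large. S cannot distinguish these possibilities, so it may understate content. Nor does the expected twofold α1 to α2 ratio help, because a common loss k cancels: kA₁ / kA₂ = A₁ / A₂.

The digestion is sound, but the conversion to mass is unsupported. The group should keep the whole digest, establish the signal in a pilot, and measure amounts against standards, such as NC1 peptides for collagen IV, before fixing the recipe.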